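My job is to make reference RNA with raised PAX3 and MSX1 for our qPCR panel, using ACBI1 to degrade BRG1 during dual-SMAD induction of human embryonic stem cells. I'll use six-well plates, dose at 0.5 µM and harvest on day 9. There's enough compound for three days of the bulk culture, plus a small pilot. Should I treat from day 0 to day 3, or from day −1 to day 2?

The exposures are equally long, but only one has the target gone by the time differentiation is triggered. That can matter whenever a response is set in motion early. The last molecules of a protein may do the job, or its effects may fade more slowly than it does, and extra treatment at the far end can't reach back to those hours.

Starting on day 0 would let the cells meet induction medium with some BRG1, or with chromatin still as BRG1 arranged it. One or the other is probably why that start leaves PAX3 and MSX1 at control levels, even with dosing through day 9. I'd spend our stock making RNA no more useful than the vehicle sample.

Day −1 to day 2 it is, since quick degradation is no substitute for treating beforehand. I'll give the first 24 hours in pluripotency medium, and verify on day 0 that BRG1 is depleted while OCT4 and NANOG persist. Washout on day 2 should match continuous treatment, but that timing rests on one cell line, so the pilot comes first. Beside DMSO and continuous dosing from day −1, I'll change only the start, to day 0, in one arm, and only the washout, to day 2, in another. If the washout arm matches continuous dosing, I'll scale it up.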